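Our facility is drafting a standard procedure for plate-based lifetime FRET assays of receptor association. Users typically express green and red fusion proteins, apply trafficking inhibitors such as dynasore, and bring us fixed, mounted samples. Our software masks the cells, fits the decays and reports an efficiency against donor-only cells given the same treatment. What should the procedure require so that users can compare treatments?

Above all, require a fluorescence test for every compound. Dynasore shines in both channels and can outlast fixing, permeabilising, borohydride and washing, ending up throughout the mountant. eGFP may then appear to have a third of its normal lifetime. Masking hides the glow, and matched references fail because cells of different brightness contain different fractions of drug light. Even biexponential fits can count drug as interacting donor.

Have users submit cell-free, untransfected and donor-only samples, with compound or vehicle, prepared and imaged exactly like the assay. Review the raw frames. Experience with dynasore is narrow, so retest whenever dose, washing or wavelength changes.

Define f as the compound's added counts in untransfected cells over total counts in expressing cells. Accept the compound only when the predicted shift, f(τcell − τdrug), is much smaller than the effect sought. Otherwise, substitute a tested inhibitor or genetic block. Where drug light dominates, report FRET as unmeasurable.

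Require donor-only references in every row. Where possible, also record acceptor anisotropy with polarised donor excitation, and flag any well whose lifetime falls while its anisotropy climbs.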